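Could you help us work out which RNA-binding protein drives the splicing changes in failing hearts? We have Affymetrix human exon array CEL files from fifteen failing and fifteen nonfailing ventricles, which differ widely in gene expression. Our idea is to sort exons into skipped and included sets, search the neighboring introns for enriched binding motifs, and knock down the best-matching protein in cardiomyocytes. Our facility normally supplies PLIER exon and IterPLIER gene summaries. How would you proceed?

An exon's array signal reflects both splicing and gene abundance, and subtracting the gene signal removes abundance only when the two estimates respond to it equally. Your facility's summaries don't, because IterPLIER tends to show bigger changes than PLIER. Your skipped set would fill with exons from up-regulated genes and your included set with exons from down-regulated genes. The motifs could then reflect those gene classes and send you after the wrong protein.

Start again with `apt-probeset-summarize -a rma`, once for core probesets (`-s`) and once for core meta-probesets (`-m`). Obtain detection calls by adding `-a dabg` with antigenomic probes to the exon run. Presence means p < 0.05 in at least half a group's hearts. Use uniquely hybridizing exons present in either group, within genes that have at least half their exons present in each. Test the per-heart log2 difference, exon minus gene, between groups.

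Search for motifs only after showing that this splicing index is essentially uncorrelated with gene fold change. Individual calls remain uncertain with RMA, so validate several motif-bearing exons by RT-PCR before any knockdown.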